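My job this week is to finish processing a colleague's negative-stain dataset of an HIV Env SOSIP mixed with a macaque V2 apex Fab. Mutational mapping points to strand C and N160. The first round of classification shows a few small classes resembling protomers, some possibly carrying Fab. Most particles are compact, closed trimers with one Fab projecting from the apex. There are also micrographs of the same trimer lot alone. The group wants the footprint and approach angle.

The small classes make me pause over the choice of antigen. When a V2 Fab appears only on protomers and leaves every closed trimer empty, it may need the occluded-open state. Removing the N156 glycan is then worth trying, particularly if neutralization improves without it. Here, though, most particles are closed trimers with Fab already attached. Neighboring protomers clearly aren't blocking the epitope, so I have the complex I need and can process it normally.

First, I'll inspect the micrographs for even stain and check that the extraction box comfortably includes the Fab, since clipping it would compromise the angle.

Second, I'll repeat 2D classification and set aside debris, aggregates and protomer-sized particles. I'll keep all the good trimer views, especially side views, because an apex Fab can be hard to see from above. A look at the trimer-only images will tell me whether small particles were already in this lot.

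Third, I'll run 3D classification from a low-pass-filtered, unliganded trimer reference, so that any Fab density has to come from the data. I won't impose threefold symmetry, which would smear a single Fab over three orientations.

Fourth, I'll refine the best bound class, check its angular coverage, and compare its projections with the class averages. If views are missing, I'll collect more images of the same complex, tilting the stage if needed.

Fifth, I'll dock a closed Env model and a Fab model as rigid bodies. I'll measure the angle between the Fab's long axis and the trimer axis, and see whether the footprint agrees with the strand C and N160 mapping.

Finally, I'll report an approximate footprint and angle, with one Fab per trimer. Negative stain won't resolve individual contacts, so residue assignments will rest on the mutational data. The existing construct is sufficient for this job.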